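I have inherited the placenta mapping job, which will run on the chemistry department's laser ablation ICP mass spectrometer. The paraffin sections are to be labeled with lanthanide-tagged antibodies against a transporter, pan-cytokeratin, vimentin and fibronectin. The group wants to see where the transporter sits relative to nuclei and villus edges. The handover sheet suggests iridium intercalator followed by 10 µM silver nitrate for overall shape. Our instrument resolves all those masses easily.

Resolving the masses will not help if the stains precipitate together on the slide. Even this little silver can form flakes with iridium, whichever instrument follows. I could get false nuclei that persist after discarding the silver map, so I will skip silver altogether.

For villus edges, I will scale each structural marker as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles, clip between zero and one, and average those that stain well. The flaking is poorly characterized, so I will also add histone H3 to confirm my nuclei.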